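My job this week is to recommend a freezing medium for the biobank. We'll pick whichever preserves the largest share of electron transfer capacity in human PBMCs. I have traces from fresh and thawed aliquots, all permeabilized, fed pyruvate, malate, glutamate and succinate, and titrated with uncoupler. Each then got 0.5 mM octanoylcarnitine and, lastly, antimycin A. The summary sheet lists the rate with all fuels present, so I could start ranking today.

I need to reread the traces first. Octanoylcarnitine can suppress uncoupled PBMC flux, and unequal suppression across aliquots could reorder the media. Its size is poorly known, so I'll check it against vehicle in spare cells.

For every run, I'll take the uncoupled plateau preceding octanoylcarnitine, subtract the antimycin rate and normalize to cell count. Then I'll divide thawed by fresh capacity within each donor and rank the media.

Future capacity runs will omit octanoylcarnitine. If we want fatty acid oxidation too, I'll measure it alongside in a coupled chamber with ADP.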